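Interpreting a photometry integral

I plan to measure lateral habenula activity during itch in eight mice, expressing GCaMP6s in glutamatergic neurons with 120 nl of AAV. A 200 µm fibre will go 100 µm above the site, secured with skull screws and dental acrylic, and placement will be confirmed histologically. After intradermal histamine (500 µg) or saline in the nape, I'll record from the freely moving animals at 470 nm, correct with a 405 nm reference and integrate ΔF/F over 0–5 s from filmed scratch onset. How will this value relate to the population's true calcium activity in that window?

Let's start with what could change the light in those five seconds besides calcium. A hind paw striking the nape shakes the head and patch cord, and that happens exactly at our time zero. But the fibre is cemented to a screw-anchored cap, the habenula lies deep, and a 200 µm fibre averages over a volume much larger than the likely tissue displacement. Changes in optical coupling affect both wavelengths similarly, so the 405 nm correction removes most of them, and rapid oscillations largely cancel on integration. To fool us, movement would have to produce a sustained shift mainly at 470 nm, comparable to the calcium response. That is unlikely with a sound implant, and we can inspect the raw channels for abrupt shared steps.

Next we can ask how good the reference is otherwise. Haemoglobin absorbs the two wavelengths differently, and 405 nm is not perfectly calcium-independent, so the correction leaves a small residual. That could matter for a barely detectable response, but it is unlikely to create or reverse a clear one.

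Then we draw the indicator's response, which rises over a fraction of a second and decays over roughly one to two seconds. Some activity from just before onset spills into our window, and some late activity spills out. With a five-second integral, this blurs the edges while preserving most of the signal. Closely spaced bouts can raise a pre-onset baseline and shrink the apparent response, so we should take our baseline from scratch-free periods.

We should therefore expect the integral to track the population's real calcium change reasonably faithfully, with larger values meaning more activity above baseline. It is a relative, slightly smoothed measure weighted towards the labelled cells nearest the tip, and its scale depends on expression and placement in each mouse. We can use it as planned to compare scratch-associated activity within animals.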